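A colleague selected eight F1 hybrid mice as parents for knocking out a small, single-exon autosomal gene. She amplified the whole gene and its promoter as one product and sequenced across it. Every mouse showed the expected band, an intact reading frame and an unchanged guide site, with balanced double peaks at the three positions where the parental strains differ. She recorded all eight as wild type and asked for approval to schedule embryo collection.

Her calls are sound, and collection can be scheduled.

The question for a reviewer is whether the sequence represents both chromosomes. When an inherited deletion removes a primer site, only the other allele is copied, and a carrier can be recorded as wild type. That is a concern when traces show just one sequence, or when the product covers only a small part of the gene. Such animals need separate evidence of two intact copies before breeding.

Here the double peaks provide that evidence. Each mouse shows the variants of both parental strains within the same product that contains the guide site, so both chromosomes amplified. A mouse with only one amplifiable allele would show a single base at all three positions. Because the product spans the entire gene at the expected length, there are also no untested exons that could be missing.

No additional copy-number assay is needed for these parents. She should proceed with editing and use unedited offspring of the same matings as controls.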